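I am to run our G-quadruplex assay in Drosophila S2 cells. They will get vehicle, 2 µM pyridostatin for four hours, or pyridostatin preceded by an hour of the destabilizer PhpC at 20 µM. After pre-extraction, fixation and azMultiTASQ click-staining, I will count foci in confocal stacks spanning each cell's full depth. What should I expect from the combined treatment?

The obvious worry with rounded cells is missing foci outside the focal plane, but full stacks cover that. What bothers me more is that one compound appears only in combination. Anything given to a live cell may shift the measurement on its own account, and a mixture shows only the net result. I would be assuming that PhpC can only subtract foci. If it also adds some, my combined sample could equal or exceed pyridostatin alone, and I would record a working destabilizer as inactive in flies.

So I can't promise a fall. Limited evidence from a cancer line stained this way says that PhpC alone can lift nuclear counts about 1.5-fold and cytoplasmic counts about 4.5-fold. Nobody knows why, so I must measure whether S2 cells do likewise.

What destabilization should produce is a weaker response to pyridostatin, starting from wherever PhpC leaves the count. I'll add wells given only PhpC for all five hours. For each compartment, I'll then ask whether the rise from those wells to the combination is smaller, in both fold and number, than the rise from vehicle to pyridostatin.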